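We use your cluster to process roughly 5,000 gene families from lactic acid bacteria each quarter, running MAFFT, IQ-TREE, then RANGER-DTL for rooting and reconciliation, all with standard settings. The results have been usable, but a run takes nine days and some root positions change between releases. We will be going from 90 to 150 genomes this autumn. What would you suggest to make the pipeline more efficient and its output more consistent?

I'd start with IQ-TREE, which almost certainly takes most of the nine days, particularly its default model search. Confirm that from the logs, then restrict the candidates for proteins with -mset LG,WAG,JTT, or reuse each family's previous model. Submit families as a job array with one core each, starting the largest first and giving only those four to eight threads. Between releases, rebuild only families whose sequences changed, although adding 60 genomes will require a nearly full run.

The shifting roots most likely reflect ties or near ties in reconciliation cost, which small changes in a gene tree can tip. Pin software versions, seeds, thread counts and input order, and keep all optimal roots from OptRoot. Also version the species tree, since changing it can move roots across many families.

I'd also root every tree by minimal ancestor deviation (MAD), which is less sensitive to transfer and tree error, though rate variation can mislead it. Reconcile those trees and keep the MAD root above roughly 0.05 transfers per leaf. Below that, use OptRoot with the transfer cost raised from 3 to 5, which tends to root more accurately.

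Fixed seeds make roots repeatable, but you still need to know which are reliable. Root about 100 bootstrap trees per family and flag roots recovered in fewer than roughly 80%. If many fail, try AleRax, which handles gene tree uncertainty directly at extra computing cost.

Before autumn, run 100 representative families twice on identical input, then with 150 genomes. That separates randomness from sampling effects and gives you a realistic time estimate.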